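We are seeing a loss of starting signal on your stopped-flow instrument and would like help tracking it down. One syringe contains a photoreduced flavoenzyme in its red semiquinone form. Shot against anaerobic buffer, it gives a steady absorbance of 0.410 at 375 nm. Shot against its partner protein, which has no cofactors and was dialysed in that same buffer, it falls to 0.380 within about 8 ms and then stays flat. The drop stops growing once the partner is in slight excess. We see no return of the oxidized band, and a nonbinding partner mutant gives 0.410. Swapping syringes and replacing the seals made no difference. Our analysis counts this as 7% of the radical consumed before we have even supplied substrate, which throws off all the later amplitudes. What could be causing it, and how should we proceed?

Most likely, binding changes the semiquinone's spectrum and no radical is being consumed. A drop that saturates with partner and disappears with a nonbinding mutant points to complex formation, so the instrument is probably fine. Oxidation or disproportionation should both restore some oxidized flavin.

The bound radical may simply absorb about 7% less at 375 nm. Alternatively, binding may raise its pKa and convert some to the blue neutral form. To distinguish these, record anaerobic spectra from 320 to 700 nm with and without saturating partner, correcting for dilution. Shifted or reshaped bands suggest an altered environment, while new absorbance at 570 to 620 nm indicates protonation, which should grow at lower pH. If doubt remains, compare EPR double integrals at equal volumes and nonsaturating power. Both explanations predict unchanged spin counts.

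For the substrate experiments, preincubate the enzyme with saturating partner in one syringe, allowing for the twofold dilution on mixing. Shoot this against buffer, expecting a flat 0.380, and use that as your full radical signal. Multiply the free radical's extinction coefficient by 0.927, and measure the endpoint spectrum with partner present too, since it may also shift. Existing data can be reanalysed this way, fitting binding as a separate phase wherever it overlaps the chemistry.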